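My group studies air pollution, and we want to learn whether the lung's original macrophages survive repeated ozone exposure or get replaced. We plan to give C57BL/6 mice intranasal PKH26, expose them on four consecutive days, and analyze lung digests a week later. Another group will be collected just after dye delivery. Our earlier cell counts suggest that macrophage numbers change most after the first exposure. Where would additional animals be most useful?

Put them inside the exposure period. In allergic lungs, dendritic cells can briefly acquire PKH26, possibly by eating labeled cells, while early, late and unexposed samples look clean. If they fall into a macrophage gate, they exaggerate resident survival. The evidence is narrow and comes from allergy, so you need to test whether ozone does the same.

1. Harvest about a day after the first exposure, when you expect the greatest turnover, and again around the last. One negative day is inconclusive.

2. At each time, take three or four labeled ozone mice and as many labeled filtered-air controls. Include an ozone mouse without dye to set autofluorescence thresholds.

3. Use one panel throughout, covering dendritic cells, monocytes, eosinophils, neutrophils and both macrophage compartments. Separate dendritic cells from macrophages with CD64 and MerTK before displaying PKH26, because CD11c, CD11b and MHCII overlap. Add Siglec-F to help keep alveolar cells out of the interstitial gate.

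4. For every population, report the labeled count and the labeled fraction, which is positive cells divided by all cells in that gate. Changing population size can make either misleading alone.

5. Use your early group to measure starting efficiency in each compartment. With 75 µl of 13 µM dye, roughly a fifth of macrophages may remain unlabeled. Cells gated as interstitial may label about as well as alveolar cells. This does not indicate failed delivery, although alveolar contamination can contribute.

6. Compare later fractions with those baselines. Growing numbers at a stable fraction suggest local proliferation, which you can support with Ki67. A declining fraction suggests recruitment or dye dilution.

Accept the label as specific if all non-macrophage populations remain near control levels during exposure. Negative monocytes and granulocytes are insufficient, because they can stay negative while dendritic cells take up dye. If that happens, confirm your findings with stricter dendritic cell exclusion, and do not assign residency from dye alone.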